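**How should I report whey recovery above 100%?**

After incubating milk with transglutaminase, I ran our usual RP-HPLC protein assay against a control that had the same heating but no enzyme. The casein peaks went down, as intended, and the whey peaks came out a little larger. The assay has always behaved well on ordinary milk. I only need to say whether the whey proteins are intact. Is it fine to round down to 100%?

**Best answer:** No, because the excess is telling you something. Transglutaminase cannot manufacture whey protein. If the increase exceeds your normal scatter, something else is contributing to those peaks, most likely cross-linked material with similar retention. Its identity and contribution are not established, and it can be enough to cover a real drop in whey monomers. Even exactly 100% would leave your question open.

Good performance on ordinary milk does not help, since that milk lacks these products. Changing the column or gradient might simply move the overlap.

Check by molecular size instead. Make up several enzyme doses, including zero, and heat them identically. Load matching amounts on a 4–20% SDS gel without reducing agent, with milk protein standards alongside. Then follow the α-lactalbumin and β-lactoglobulin monomers across the lanes. If they get fainter with more enzyme, you are modifying them. For a number, use calibrated band densities relative to the zero-dose lane.

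If you cannot run an independent check, list the unrounded areas and say that you have not confirmed the whey proteins are intact.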